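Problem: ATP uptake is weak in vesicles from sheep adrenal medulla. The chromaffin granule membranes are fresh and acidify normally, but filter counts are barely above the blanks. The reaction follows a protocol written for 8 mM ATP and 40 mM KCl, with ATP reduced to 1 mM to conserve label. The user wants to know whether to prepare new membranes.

Retune chloride first, because its optimum drops when ATP drops. Excess chloride suppresses uptake while sparing most of the membrane potential, so adding ammonium will not help. Test 0, 2, 5, 10, 20, 50 and 100 mM total chloride, balanced with acetate, and select the highest uptake after subtracting bafilomycin blanks. Repeat after every ATP change. About 5 mM suits bovine vesicles at 1 mM ATP, but confirm this for sheep. Also remove sulfate, phosphate and phosphoenolpyruvate, which are inhibitors, and regenerate ATP using creatine phosphate and creatine kinase.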